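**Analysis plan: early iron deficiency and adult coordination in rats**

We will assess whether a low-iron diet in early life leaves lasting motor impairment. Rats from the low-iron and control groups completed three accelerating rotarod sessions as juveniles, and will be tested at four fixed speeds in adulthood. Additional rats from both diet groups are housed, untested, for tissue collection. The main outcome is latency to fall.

Juvenile practice, although equal between groups and on another protocol, may let impaired rats compensate at every speed. We will therefore base the decisive diet comparison on the untested rats, running the fixed speeds at the same adult age before tissue collection. A deficit confined to them will suggest compensation, while normal performance in both sets will support preserved coordination. Any null in the practised rats will be reported with their training history and a statement that compensation is possible. Evidence for masking is limited and comes from mice, so we will not presume a hidden deficit.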